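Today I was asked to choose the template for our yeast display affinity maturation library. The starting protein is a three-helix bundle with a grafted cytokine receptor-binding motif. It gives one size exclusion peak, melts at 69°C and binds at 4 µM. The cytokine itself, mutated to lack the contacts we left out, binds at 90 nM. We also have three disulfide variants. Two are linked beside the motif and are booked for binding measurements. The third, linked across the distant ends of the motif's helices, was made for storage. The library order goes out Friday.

The whole library inherits this choice, and I cannot rank the templates while the storage variant remains unmeasured.

Our parent is over fortyfold weaker than its contacts should allow. If apparent KD = intrinsic KD / f, the binding-competent fraction f could be just a few percent. Neither the melt nor the single peak measures f. Stiff helices can sit slightly splayed, and fastening their distant ends could bring the motif into position. The storage variant might therefore gain more than tenfold and beat both local crosslinks. Skipping it could mean spending rounds of sorting to recover affinity that is already in our freezer.

I will confirm that all four proteins are monomers, including on a nonreducing gel, and run them together from 5 nM to 50 µM. Each then gets its own twofold series around its estimated KD, with a long dissociation phase.

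The mechanism is inferred, and distant sites may not win here. I will choose Friday's template by KD and off-rate, judged against the 90 nM benchmark.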